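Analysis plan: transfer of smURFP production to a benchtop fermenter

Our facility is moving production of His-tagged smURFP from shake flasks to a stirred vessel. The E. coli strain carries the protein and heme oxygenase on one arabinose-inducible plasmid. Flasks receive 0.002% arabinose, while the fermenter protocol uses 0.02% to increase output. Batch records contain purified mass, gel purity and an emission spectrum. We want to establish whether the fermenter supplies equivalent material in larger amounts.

The primary endpoint will be the fraction of chains carrying biliverdin. Purity and emission shape can match even when one product is largely empty. Stronger induction probably outpaces pigment supply, so we provisionally expect mostly loaded chains from the flasks and mostly empty ones from the fermenter. Evidence for this expectation is narrow, and the vessel needs its own titration.

1. We will run the fermenter at both arabinose concentrations, separating the effect of induction from that of the vessel.
2. Each purified lot will undergo denaturing intact-protein LC-MS, with spectra summed over the elution of both the apo chain and the holo chain (+583 Da).
3. Assuming comparable ionization, we will calculate f = holo/(apo + holo) from deconvoluted intensities. Values above 0.5 are valid, since both sites in a dimer can fill.
4. Conditions will be compared on f and on loaded yield, defined as f times purified mass.

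Independent cultures will serve as replicates, because repeat injections capture only instrument variation. A larger harvest with substantially lower f will fail equivalence.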